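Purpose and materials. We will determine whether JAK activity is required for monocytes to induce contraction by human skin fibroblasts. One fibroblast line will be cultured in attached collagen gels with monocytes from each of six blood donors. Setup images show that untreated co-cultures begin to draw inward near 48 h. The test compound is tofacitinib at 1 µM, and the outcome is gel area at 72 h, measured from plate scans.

**Primary comparison.** We will compare vehicle with tofacitinib first added at 24 h. A single dose at setup can leave these gels contracting normally even when a delayed dose would largely stop them. Relying on that dose alone could wrongly exclude JAK signaling.

**Culture.** Each well of a 48-well plate will hold a drug-free 250 µL gel containing about 200,000 fibroblasts and one million monocytes. The clock starts when 750 µL of medium is added, following 1 h of setting at 37°C.

**Allocation.** Every donor will contribute three gels per arm.

| Arm | 0 h | 24 h |
|---|---|---|
| Vehicle | Vehicle | Vehicle |
| Early | Tofacitinib | Vehicle |
| Delayed | Vehicle | Tofacitinib |
| Both | Tofacitinib | Tofacitinib |

Each dose is 10 µL of 100 µM drug into the combined 1 mL of gel and medium. Medium will not be exchanged, as that would remove secreted factors.

**Validity checks.** Fibroblast-only gels should not contract. Co-cultures given 5 µM SB-505124 should be inhibited, and they will be dosed at 0 h because TGF-β receptor blockade can lose its effect if postponed. Daily scans must confirm that vehicle gels had not started contracting before the delayed dose.

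**Calculation.** The 72 h score is 100 × (uncontracted area − final area) / uncontracted area. Triplicates will be averaged, and each arm will be compared with vehicle within donors.

**Interpretation.** Inhibition in the delayed arm supports JAK involvement even if the early arm is unaffected. In that event, inhibition in the twice-dosed arm would suggest fading drug activity, whereas continued contraction would suggest an effect of early exposure. A negative conclusion requires phospho-STAT3 suppression in parallel gels.

**Limits.** The schedule has little validation across fibroblast sources or concentrations. An unclear result will prompt further addition times before 48 h. Any extension to pre-polarized macrophages or conditioned medium will begin with a new untreated time course.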